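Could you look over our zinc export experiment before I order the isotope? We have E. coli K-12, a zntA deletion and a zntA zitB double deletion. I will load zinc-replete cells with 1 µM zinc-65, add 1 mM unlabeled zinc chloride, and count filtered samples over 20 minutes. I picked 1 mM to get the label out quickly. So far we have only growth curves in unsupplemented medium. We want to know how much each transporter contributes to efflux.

Don't settle on 1 mM yet. That zinc also enters the cells, and your mutants are poorly equipped to remove it. The surplus can inhibit them and dilute the internal tracer, so a stronger chase may release label more slowly.

1. Measure the zinc concentration that halves growth (IC50) for all three strains in your assay medium. Exporter deletions can lower it over a hundredfold. Start near a tenth of each IC50, keeping a large excess over tracer, and reduce the tracer if necessary. Include one dose that all three tolerate for direct comparison.

2. Calculate the fraction of tracer uptake that continues as (Km + L)/(Km + L + U), where Km is the uptake constant, L the tracer concentration and U the chase concentration. When U is near Km and L is small, about half continues, so you are measuring net efflux. Run a parallel 100 µM EDTA chase to suppress uptake without adding zinc.

3. Measure total cellular zinc by ICP-MS before and after every chase, because counts cannot reveal unlabeled overload. Parallel cells loaded with enriched zinc-67 will give you both total zinc and retained label.

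4. Fit cell-associated label to C(t) = C0 × exp(−kt) and calculate the initial rate as k × C0. Also compare k and the fraction retained, alongside unchased cells. A fitted C0 above the measured load inflates the rate.

5. Repeat at several doses. If label loss slows while total zinc soars, treat that dose as overload and use a lower one. Do not conclude that total export fell, since tracer flux is total flux multiplied by the labeled fraction of the exportable pool.

The one-tenth starting point rests on limited evidence, so let your dose series decide. Your parent strain may have enough export capacity to show no slowdown.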